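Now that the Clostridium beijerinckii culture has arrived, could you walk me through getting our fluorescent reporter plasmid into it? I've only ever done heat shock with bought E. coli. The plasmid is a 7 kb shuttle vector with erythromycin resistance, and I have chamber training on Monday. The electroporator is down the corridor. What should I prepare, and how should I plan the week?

You'll electroporate freshly prepared cells, keeping oxygen out throughout. Check your strain first: NCIMB 8052 accepts ordinary E. coli plasmid DNA, while some others need DNA from a dam/dcm-negative host.

- Before Monday, prepare 10 µg of plasmid in water, 2×YTG broth, plates with and without erythromycin (about 25 µg/mL), and buffer (270 mM sucrose, 1 mM MgCl2, 7 mM sodium phosphate, pH 7.4).
- On Monday, put media, buffer and plastics in the chamber to deoxygenate, and ask whether the electroporator can move closer.
- On Tuesday, revive the culture following the supplier's instructions.
- On Wednesday, start several overnight dilutions so that one is still actively growing next morning.
- On Thursday, grow 50 mL at 37 °C to OD600 0.6. Spin in sealed tubes, wash in cold buffer and resuspend in 2 mL. Pulse 400 µL with 1 to 2 µg of DNA in a 4 mm cuvette, starting at 2 kV, 25 µF and 200 Ω. Recover in warm broth for three to four hours, then plate.

Load and seal cuvettes inside the chamber, carry them cold in an airtight container, and return immediately. Include a no-DNA control on both plate types to check selection and survival.

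Allow two to three days for colonies and confirm by PCR. GFP and mCherry need oxygen to mature, so dark colonies may still be correct.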